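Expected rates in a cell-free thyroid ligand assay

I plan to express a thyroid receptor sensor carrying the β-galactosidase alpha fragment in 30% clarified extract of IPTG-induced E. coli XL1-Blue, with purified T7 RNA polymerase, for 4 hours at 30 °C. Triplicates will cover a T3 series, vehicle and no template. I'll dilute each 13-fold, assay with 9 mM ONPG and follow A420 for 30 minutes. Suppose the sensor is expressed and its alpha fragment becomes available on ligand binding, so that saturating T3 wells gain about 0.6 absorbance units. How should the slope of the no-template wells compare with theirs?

I'll start with what an ONPG reporter assay takes for granted, which is that the host material contributes no active β-galactosidase. Alpha complementation was developed in strains that lack intact LacZ but supply an inactive acceptor protein. Cell-free extracts are often made from BL21 derivatives, which have intact lacZ, and an IPTG-induced extract of that kind would swamp this signal even after dilution.

So does this extract have the properties the method needs? XL1-Blue is a blue-white screening strain, with no functional chromosomal lacZ and with lacZΔM15 on its F′ episome. IPTG therefore induces the acceptor, which is essentially inactive until it receives an alpha fragment. That is why the strain stays white on IPTG and X-gal without an alpha donor. Induction here supplies the missing partner for the sensor, and wells without template have nothing to complete it.

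What else could give a slope? The saturated wells gain 0.6 units in 30 minutes, or 0.02 per minute, so a background of even a tenth of that would require a gain of 0.06. Spontaneous ONPG hydrolysis near neutral pH is much too slow for this. After the 13-fold dilution the extract is only about 2.3% of the assay, and its colour and scatter should mainly add a constant offset. I could imagine LacZ carried over from the strain used to make the T7 polymerase, but that is unlikely to be appreciable in a properly purified preparation.

I expect the no-template wells to be essentially flat, at roughly a few percent or less of the 0.02 A420 per minute in saturating T3. The vehicle wells may run higher if the unliganded sensor leaks some complementation, so I would use those as the baseline for fold induction.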